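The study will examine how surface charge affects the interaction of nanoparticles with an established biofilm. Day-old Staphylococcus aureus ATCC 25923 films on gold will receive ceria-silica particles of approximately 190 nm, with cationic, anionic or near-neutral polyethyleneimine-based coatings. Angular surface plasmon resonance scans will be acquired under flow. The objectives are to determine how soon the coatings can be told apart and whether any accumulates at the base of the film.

An analysis limited to early angle shifts would wrongly suggest that charge makes no difference, or that no particles penetrate. The angle decreases for about eight hours with every coating. The primary early outcome will therefore be reflectivity at the dip minimum, which increases during that interval only with cationic particles.

Full scans will be recorded from the growth phase onward. Once the signals plateau, particles will be injected at 100 μg/mL, 37°C and 50 μL/min, alongside a particle-free control. Acquisition will continue for 48 hours.

Each dip will be fitted for its angle θ and minimum reflectivity R, with no normalisation that removes changes in depth. With t₀ denoting injection, the outcomes will be ΔR = R(t) − R(t₀) and Δθ = θ(t) − θ(t₀). The control's change at the same time will be subtracted from each, because growth affects both quantities.

The cationic coating is expected to gain roughly 0.3 in reflectivity eventually and to finish about 2° above its baseline angle. The other coatings are expected to show flat reflectivity and an angle that returns to baseline. Flat reflectivity will not be interpreted as absence from the film, since sensing is confined to the lowest 300–400 nm.

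The reflectivity increase is likely due to particles scattering or absorbing light at the base, although restructuring could also cause it. Any claim of early arrival will consequently require cationic, anionic and particle-free channels run together and imaged hydrated at 3–4 hours. Particle brightness will be calibrated, because labelling after coating may leave less amine-reactive dye on particles with capped amines. Penetration ranking will be attempted only if ΔR tracks the imaged amount at the base.

A coating with a sustained rise in corrected ΔR will be classified as strongly interacting, and a subsequent angle rise will be reported as support for basal accumulation.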